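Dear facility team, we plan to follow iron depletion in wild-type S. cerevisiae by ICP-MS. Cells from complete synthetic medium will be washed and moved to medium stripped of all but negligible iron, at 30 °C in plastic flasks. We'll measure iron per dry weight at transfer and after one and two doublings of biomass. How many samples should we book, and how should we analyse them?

Thanks for the details. You're using the content of an essential element to report on its supply, which can mislead when cells are able to hold that content steady. In nutrient-sufficient medium, yeast with faulty iron uptake can have normal iron and stand out only through raised molybdenum.

But a growing cell can maintain its iron content only by taking in more, and yours will have practically none available. Each doubling must spread the same iron over twice the biomass, so iron itself is the right measurement.

Book twelve samples, from four independent cultures at three time points, plus the usual digestion blanks. Express each value relative to that culture's starting value and plot it against doublings. Expect roughly a half and then a quarter, and we'll set the iron standards to cover that range.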